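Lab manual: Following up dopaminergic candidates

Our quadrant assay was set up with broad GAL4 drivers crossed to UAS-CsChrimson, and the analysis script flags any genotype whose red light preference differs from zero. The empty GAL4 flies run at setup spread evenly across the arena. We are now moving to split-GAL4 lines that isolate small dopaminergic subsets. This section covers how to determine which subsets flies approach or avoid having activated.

The driver system has changed, but the baseline was checked only with conventional GAL4. Empty split-GAL4 flies with CsChrimson can be dependably attracted to red light even when their conventional counterparts spread evenly. The script could then flag inert subsets as attractive and overlook aversive ones that score zero.

1. Replace the control before anything else. Cross the two enhancerless hemidrivers, ideally in matching insertion sites, to the effector stock used for the candidates. Replication cannot repair a wrong reference, and withholding retinal does not replace this one.
2. Slot control groups between candidate groups daily, keeping culture conditions, retinal and LED power equal. The attraction is thinly documented and unexplained, so no borrowed value will serve.
3. Program acclimation, illumination, a pause and swapped illumination at 30 seconds apiece. Swapping balances out arena asymmetries, though a preference for light remains.
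4. Export one index per group, (lit count − dark count) / total count, averaged across the last five seconds of each illumination. Flies sharing an arena are not independent replicates.
5. Change the script to test candidate mean minus control mean. Use the standard error √(s₁²/n₁ + s₂²/n₂), with standard deviations s and group numbers n, because both means are uncertain. Apply a multiple-comparison correction to limit false hits.
6. Record reliably lower scores as relative avoidance and reliably higher ones as relative approach. Enter "neither" only when the difference's confidence interval is contained in a previously agreed margin. Runs lacking the split control get no valence label, since their baseline is unknown.
7. Graph candidate and control traces on shared axes, and chart the control by date, so that an unstable baseline is visible.
8. Repeat hits with different drivers, in a second arena if available, and examine brain and nerve cord to exclude off-target cells. Accompany null results with a proven driver, which checks the stimulation but says nothing about the baseline.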